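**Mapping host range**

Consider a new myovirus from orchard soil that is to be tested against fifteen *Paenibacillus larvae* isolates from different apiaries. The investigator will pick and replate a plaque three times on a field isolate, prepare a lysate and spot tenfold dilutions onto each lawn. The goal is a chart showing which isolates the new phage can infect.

The chart describes the lysate until its contents are known. Triple purification is insufficient evidence, because two unrelated soil myoviruses are known to have shared such a stock on an isolate identified as *P. larvae*.

Sequence the spotted lysate, assemble its reads de novo without discarding any, and review all well-covered contigs. A lone phage genome lacking mixed bases justifies naming the phage, with PCR confirmation wherever a new host gives few plaques. With two genomes or mixed bases, publish the chart as a mixture's unless the members have been separated, verified and spotted again.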